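Living things bring their recent experience to whatever test we set them, and I'd like you to keep two examples in mind. Certain primate retinal cells can respond more strongly to faint flashes in darkness after an interval of light, probably because the exposure leaves a suppressing circuit weakened.

Likewise, a predatory bug fresh from a diet of moth eggs takes far fewer caterpillars than one that has had only caterpillars, probably because it has stores to draw on. In each case, you couldn't predict the response from the test conditions alone.

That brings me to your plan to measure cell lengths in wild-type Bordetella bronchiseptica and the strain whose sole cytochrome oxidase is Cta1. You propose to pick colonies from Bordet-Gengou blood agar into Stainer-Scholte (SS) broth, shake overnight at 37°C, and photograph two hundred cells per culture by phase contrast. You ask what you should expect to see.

Your cells, too, change surroundings just before you assess them, and may still be marked by the old ones. For light or moth eggs, read blood agar; for flashes or caterpillars, read broth. The analogy can't give the outcome, but for this mutant it is known. Expect turbid wild type and a mutant that hasn't grown, leaving you to photograph leftover inoculum and mistake it for a strain incapable of liquid growth.

We don't know why, but a passage on SS agar lets it grow in broth at close to the wild-type rate. Please give the mutant 72 hours on blood agar and wild type 48, then restreak both on SS agar with your broth's supplement. Allow two to three days at 37°C, and start each microscopy culture from one of those colonies.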